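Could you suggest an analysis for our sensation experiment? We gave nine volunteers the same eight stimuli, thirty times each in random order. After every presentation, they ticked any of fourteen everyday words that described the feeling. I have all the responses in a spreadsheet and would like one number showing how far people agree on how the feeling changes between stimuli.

Compare distances between stimuli. Volunteers may tick different words for the same change, so correlating word frequencies can badly understate agreement. Subtracting each word's baseline still leaves those changes in different columns.

For each volunteer, tabulate the proportion of perceived trials on which each stimulus received each word. For every stimulus pair, square the differences in proportions, sum over words, and take the square root. Correlate these 28 distances between every two volunteers and average the correlations. A high value means they find the same stimuli relatively alike, although their sensations could still differ.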